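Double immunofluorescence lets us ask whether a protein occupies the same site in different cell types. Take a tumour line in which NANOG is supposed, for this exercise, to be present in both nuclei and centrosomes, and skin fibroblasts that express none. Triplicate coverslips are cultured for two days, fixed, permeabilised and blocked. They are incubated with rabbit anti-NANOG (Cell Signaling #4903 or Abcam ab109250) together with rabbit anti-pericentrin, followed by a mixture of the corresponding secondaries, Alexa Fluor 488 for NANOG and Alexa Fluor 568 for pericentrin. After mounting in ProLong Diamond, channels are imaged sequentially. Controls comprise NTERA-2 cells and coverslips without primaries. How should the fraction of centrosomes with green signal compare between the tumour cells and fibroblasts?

I'll follow the green label to its destination. Rabbit anti-pericentrin coats centrosomes in both cell types, while rabbit anti-NANOG binds wherever NANOG is present. Both secondaries must then be anti-rabbit, and neither can distinguish the primaries. Alexa Fluor 488 therefore lands on the pericentrin antibody at every stained centrosome, and Alexa Fluor 568 also labels nuclear NANOG.

Sequential imaging cannot help, because both dyes really are there. The no-primary coverslips will be clean, and NTERA-2 cells will look positive, although their red nuclei would be a clue.

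Could the NANOG antibodies also bind centrosomes nonspecifically? Possibly, but both would need that off-target activity, and it would only add to spots that appear even with no NANOG antibody present.

I expect essentially all pericentrin-positive centrosomes to be green in both tumour cells and fibroblasts, so the fractions will be about equal and say nothing about centrosomal NANOG. Only the nuclear staining should clearly differ. I would switch to mouse anti-pericentrin with cross-adsorbed, species-specific secondaries, and check each primary alone with both secondaries.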